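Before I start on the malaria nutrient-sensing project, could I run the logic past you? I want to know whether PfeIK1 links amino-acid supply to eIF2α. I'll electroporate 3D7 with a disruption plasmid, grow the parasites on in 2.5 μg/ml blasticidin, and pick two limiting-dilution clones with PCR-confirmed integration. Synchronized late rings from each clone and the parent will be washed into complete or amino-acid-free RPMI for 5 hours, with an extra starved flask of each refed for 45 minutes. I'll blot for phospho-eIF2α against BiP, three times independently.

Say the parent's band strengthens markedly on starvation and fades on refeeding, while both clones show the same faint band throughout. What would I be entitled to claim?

Let's start with what the clones experience that the parent doesn't. Blasticidin at 2.5 μg/ml is roughly 6 μM, and it inhibits translation, which could reduce amino-acid demand. But our clones inactivate it and grow in it, so abolishing the response would take far more inhibition than their growth suggests. Selection can also reduce red-cell nutrient-channel activity, but that should limit supply, making a persistently faint band an unlikely outcome. An incidental defect from cloning would have to hit this pathway in both clones, or their shared ancestor, which is much less likely than an effect of the targeted kinase.

Next we ask whether starvation bites. RPMI contains roughly 400 μM isoleucine, and two hundredfold washes leave well under 1 μM. Human haemoglobin cannot replace it, and five hours is long compared with the turnover of free amino-acid pools. The parent's rise and reversal within 45 minutes confirm that our timing works.

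We could claim that PfeIK1 is required for the starvation-induced increase in eIF2α phosphorylation at this stage. The faint residual band may reflect another kinase or antibody background. We should keep blasticidin out of all assay flasks, and complementation would strengthen the attribution. Direct phosphorylation, direct amino-acid sensing and any survival benefit would need separate evidence.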